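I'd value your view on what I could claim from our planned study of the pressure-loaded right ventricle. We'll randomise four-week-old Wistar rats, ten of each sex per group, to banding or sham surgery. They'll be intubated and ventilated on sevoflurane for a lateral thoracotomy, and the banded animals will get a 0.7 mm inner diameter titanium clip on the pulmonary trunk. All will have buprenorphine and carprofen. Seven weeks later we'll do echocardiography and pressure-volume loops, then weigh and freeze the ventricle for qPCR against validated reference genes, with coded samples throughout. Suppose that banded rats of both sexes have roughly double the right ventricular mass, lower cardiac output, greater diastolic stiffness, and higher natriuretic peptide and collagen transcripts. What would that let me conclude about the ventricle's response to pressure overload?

I first ask what I would see if the ventricle hadn't remodelled. The balance responds to water and blood as well as muscle, but neither could plausibly double its weight. Thoracotomy, anaesthesia and analgesia are shared with the shams, so those wouldn't separate the groups either.

Could the functional readings arise from the clip alone? Obstruction can lower output without weakening muscle, and a fuller ventricle has a higher diastolic pressure. The pressure-volume relations help separate these effects from contractility and stiffness. A thicker wall itself stiffens the chamber, and collagen transcripts report expression rather than deposited protein, so I would want histology before attributing stiffness to fibrosis. Still, unchanged myocardium wouldn't give this combination of mass, mechanics and gene expression.

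I also wonder about males outgrowing the fixed clip faster. That could matter considerably for ranking the sexes' responsiveness, but each sex is clearly overloaded relative to its own shams, which is the comparison needed here.

I would conclude that seven weeks of pressure overload, imposed during growth, causes marked right ventricular hypertrophy in both male and female Wistar rats, with diastolic stiffening, reduced output, and activation of wall-stress and profibrotic genes. That is well-supported adverse remodelling with functional impairment. Your end-systolic elastance and its ratio to arterial elastance will show whether contractility kept pace with the load.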